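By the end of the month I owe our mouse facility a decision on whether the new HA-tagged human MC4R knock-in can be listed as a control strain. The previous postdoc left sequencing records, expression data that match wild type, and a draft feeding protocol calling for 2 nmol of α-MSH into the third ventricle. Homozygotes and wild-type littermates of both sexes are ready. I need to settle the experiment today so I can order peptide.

The draft has the right ligand, since mice make α-MSH and lack β-MSH. Its dose is the trouble. With 2 nmol, a receptor that responds poorly to the brain's own supply could still suppress feeding completely. Human MC4R can look deficient around 40 pmol and normal by 200 pmol, so I could be overshooting fiftyfold.

I'll start by comparing mouse and human receptor concentration-response curves in cells at equal expression, measuring G protein activation. I'll include the human receptor with and without its tag, which might itself cost some sensitivity. Taking response = maximum × dose/(dose + ED50), the gap from a k-fold potency loss peaks at √k times the wild-type ED50, the half-maximal dose. For a tenfold loss, that gap is about half the maximum, shrinking to about a twentieth at fifty times the dose.

Next comes the decisive part. I'll titrate wild-type littermates in three- to fivefold steps and keep the lowest dose that works dependably. Its partner will be five times more α-MSH, to show whether extra ligand restores the response. Provisionally, that means vehicle, 40 pmol and 200 pmol, with the peptide delivered as 2 µL of 20 and 100 pmol/µL. The evidence behind those amounts is sparse and limited to males, so I'll pilot both sexes.

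Injections go in two hours before dark. I'll measure food eaten over five hours, scale it to each mouse's baseline, and test genotype by dose as an interaction, because separate significance tests don't compare the genotypes.

A deficit at the low dose alone means the line is less sensitive and shouldn't be listed as normal. No response at either dose calls for melanotan II and trafficking checks. If the wild types ignore the low dose, I'll increase it, and if everyone responds maximally to both, I'll go down before signing anything. I'll also pull the weight records, since affected homozygotes can be heavier within weeks of weaning.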